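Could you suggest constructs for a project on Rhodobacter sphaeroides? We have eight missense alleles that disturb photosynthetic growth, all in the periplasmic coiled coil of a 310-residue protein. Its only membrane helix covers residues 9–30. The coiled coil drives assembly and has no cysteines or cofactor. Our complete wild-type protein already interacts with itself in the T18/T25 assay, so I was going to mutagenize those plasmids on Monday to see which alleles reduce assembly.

Make a new pair of templates first, encoding residues 29–310 with the tags where the membrane helix used to be. Leave out any export signal, because you want this domain in the cytoplasm. Your existing plasmids show that an interaction occurs, but anchored versions may look equally positive whether or not an allele damages it.

1. Check that the shortened wild type clearly outperforms empty vectors. If it fails, switch to crosslinking the complete protein.
2. Introduce each allele into both new templates.
3. Spot mutants next to wild type on 40 µg/mL X-gal with 100 µM IPTG, and grow overnight at 30°C.
4. Blot any weak pairs to exclude protein loss.
5. Run your anchored versions for comparison, without letting their color veto a defect in the soluble ones.

This approach rests on qualitative experience with one protein, so verify a few affected and unaffected alleles by cysteine crosslinking of the complete protein in cells. Keep the growth measurements separate, since weaker assembly need not mean lower activity.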